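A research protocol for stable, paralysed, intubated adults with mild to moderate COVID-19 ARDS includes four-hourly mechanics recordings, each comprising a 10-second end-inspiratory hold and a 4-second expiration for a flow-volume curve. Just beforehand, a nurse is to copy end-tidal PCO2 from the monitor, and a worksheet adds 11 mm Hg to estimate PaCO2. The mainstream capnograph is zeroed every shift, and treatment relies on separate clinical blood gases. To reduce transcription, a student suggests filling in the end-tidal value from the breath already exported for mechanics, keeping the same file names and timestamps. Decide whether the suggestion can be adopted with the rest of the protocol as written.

The nurse's reading comes from ordinary ventilation just before the manoeuvre, whereas the exported breath follows a 10-second inspiratory hold. During that hold, blood keeps delivering carbon dioxide to the alveoli while none is exhaled, so alveolar PCO2 climbs towards the mixed venous level. The pause also gives gas more time to mix between airways and alveoli. The 4-second expiration, if longer than the patient's usual one, then samples later gas from slowly emptying regions. These effects should generally make the exported end-tidal value higher than the one the nurse would have copied.

That matters because the worksheet adds a fixed 11 mm Hg to bridge the gap between ordinary end-tidal and arterial PCO2. The manoeuvre would already have closed part of that gap, so adding the full amount would tend to overestimate PaCO2, plausibly by several mm Hg. The shift is also likely to vary with carbon dioxide production, lung volume and the unevenness of ventilation and perfusion, all of which can change during ARDS. A smaller constant cannot simply be guessed. The existing offset is itself approximate, but the substitution would add a systematic error to it.

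The protocol's other features do not remove this problem. Paralysis and clinical stability make the manoeuvre repeatable, which means the bias would recur at each recording. Zeroing the capnograph controls drift, but the sensor would be accurately measuring gas that really is richer in carbon dioxide. Separate clinical blood gases protect treatment decisions, leaving the research estimates as the thing at risk. Keeping the file names and timestamps preserves record matching, although it would also make the change in measurement easy to overlook during analysis.

Reducing transcription is worthwhile, and an export of ordinary breaths before the hold could achieve it, but nothing stated shows that the current files contain those breaths. The suggestion should not be adopted with the protocol as written. Keep the nurse's reading from just before the hold as the value to which the worksheet adds 11 mm Hg.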